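Dear colleague,

Sialic acids sit at the tips of antitrypsin's sugar chains, and people clip them off to get tidier mass spectra. In one variant, this abolishes the boost that a fucose near the chain's base gives to elastase binding. The fucose is still there, but it probably acted by moving those tips.

Something similar troubles work on the cancer protein EWS/FLI. A mutant can look almost dead on a DNA repeat alone and fully active on the promoter from which the repeat came, possibly with help from adjacent factors. Each time, the tidier preparation hides a real effect. Consider your proposal with those in mind.

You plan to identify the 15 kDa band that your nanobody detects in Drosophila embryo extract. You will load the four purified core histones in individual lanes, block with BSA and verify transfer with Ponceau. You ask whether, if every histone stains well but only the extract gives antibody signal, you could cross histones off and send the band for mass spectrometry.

You would be excluding members of a complex after testing each without the rest. Any recognition that draws on two members is lost that way. Your lone histone is the clipped chain or the bare repeat, and Ponceau shows only that it is present. You might cross off the true target and pursue some bystander from the gel slice.

I know that a denatured band looks like a single polypeptide. However, a nanobody can give just that picture while requiring H2A and H2B together. They run close enough that they probably rejoin during blotting.

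Please add lanes containing H2A with H2B, H3 with H4, and all four, using the same 0.5–1 µg of each as in the single lanes. Keep your original gel, since sharper separation might part them. Should only a pair react, check that soluble partner restores signal to each blotted subunit, then compare singles and complexes by ELISA, coating dilutions from 10 µg/mL.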